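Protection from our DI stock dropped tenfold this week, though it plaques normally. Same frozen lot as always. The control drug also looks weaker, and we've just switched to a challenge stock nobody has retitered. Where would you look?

Look at the new challenge stock first. Two unrelated inhibitors weakening together, just after the switch, suggests you are adding more infectious virus than you think.

Plaque the old and new stocks side by side from fresh aliquots, then repeat the assay at your usual, verified MOI with both the DI and the drug. If any old stock remains, include it as the comparator. Protection returning at matched MOI settles it.

If only the new stock still looks harder to inhibit, check its identity and passage history, or return to a validated lot. If both do, check cell passage, density and mycoplasma. I would suspect the DI last, although plaquing doesn't measure interference, so try an untouched aliquot if the drug recovers and the DI doesn't.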